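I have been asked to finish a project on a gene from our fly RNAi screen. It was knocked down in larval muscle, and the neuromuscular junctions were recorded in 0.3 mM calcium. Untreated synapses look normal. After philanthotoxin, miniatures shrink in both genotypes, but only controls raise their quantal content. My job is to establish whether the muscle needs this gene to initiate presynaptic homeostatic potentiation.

It is tempting to say that the muscle never sends its signal. But a synapse can be induced normally and still fail to potentiate in low calcium. Even a complete block can disappear at physiological levels, and neither muscle specificity nor a healthy baseline excludes that.

So I first need both genotypes, with and without toxin, at 1.5 mM calcium and unchanged magnesium. I will use two-electrode voltage clamp, because large potentials sum nonlinearly. Quantal content is mean evoked amplitude over mean miniature amplitude, and within a genotype it should double if miniatures halve. I will also look again at baseline release.

If compensation returns, I will locate the transition using 0.5, 0.7 and 1.0 mM. Then I will incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation would argue for intact induction with calcium-sensitive expression, which I can cross-check in a GluRIIA background.

If only controls compensate at every concentration, I can call the gene required over that range, though I still will not know which stage fails.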